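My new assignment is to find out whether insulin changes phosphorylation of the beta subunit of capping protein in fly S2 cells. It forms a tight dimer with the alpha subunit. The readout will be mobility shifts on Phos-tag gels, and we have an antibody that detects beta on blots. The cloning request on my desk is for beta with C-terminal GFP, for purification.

I will change the request to put GFP on alpha. A tag on beta could suppress the phosphorylation I am looking for, even if the dimer assembles normally, so a missing shift would settle nothing. I will pull down alpha natively, blot for untagged beta, and compare shifted beta divided by total beta between treatments, confirming the shifts with phosphatase.

I am extrapolating from acetylation of one yeast septin, and beta may tolerate tagging. Before trusting any beta fusion, however small, I would check its shifted fraction against the native protein's.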